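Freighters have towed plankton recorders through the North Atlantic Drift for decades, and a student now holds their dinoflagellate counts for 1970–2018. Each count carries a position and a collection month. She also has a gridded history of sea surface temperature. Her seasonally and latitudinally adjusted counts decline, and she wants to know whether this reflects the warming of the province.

Fit temperature = month effect + a × centered latitude + b × year + error to both the entire provincial grid and its towed cell-months, weighted like the counts.

This works because each temperature equals a fixed cell-and-month climatology plus an anomaly. Hence b = climatology slope + anomaly slope. Complete coverage makes the first term zero. Changing coverage can make it negative enough to overwhelm warming, a realistic prospect in the Drift.

Compare both estimates of b and their intervals. If they disagree, attributing the decline to provincial warming requires further evidence.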